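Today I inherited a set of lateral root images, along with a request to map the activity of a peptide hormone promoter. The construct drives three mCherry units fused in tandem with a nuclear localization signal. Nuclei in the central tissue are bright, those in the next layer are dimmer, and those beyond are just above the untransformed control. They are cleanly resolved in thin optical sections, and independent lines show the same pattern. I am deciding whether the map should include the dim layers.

A fluorescent protein marks the cells that made it only if it stays in them. That can fail with ER-targeted single mCherry, because some product may remain free and, at about 27 kDa, slip through plasmodesmata. The warning in that case is nuclear and cytoplasmic signal in dim cells beside bright cells with ER signal.

My reporter is a triple fusion of roughly 80 kDa directed to the nucleus. It is the sort of bulky reporter I would choose to keep signal confined, and glowing nuclei are exactly what it should produce. I therefore have no reason to treat the dim layers as recipients or to build another line.

I will do the usual analysis. I will outline nuclei in each layer, measure them at identical unsaturated settings, and subtract background from the matching layer in untransformed roots. Layers that are consistently above background across lines go on the map as weakly expressing. As with any stable reporter, I will note that recently divided cells can carry protein from their mother cells.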